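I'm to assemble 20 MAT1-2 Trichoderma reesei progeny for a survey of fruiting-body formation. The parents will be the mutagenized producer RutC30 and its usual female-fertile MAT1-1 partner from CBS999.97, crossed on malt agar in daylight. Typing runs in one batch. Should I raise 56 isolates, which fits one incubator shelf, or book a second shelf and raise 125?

RutC30's female sterility is the obvious worry, but the partner supplies the female function.

What gives me pause is that I'll count offspring of a damaged genome only after they have survived. When some inherited combinations die, genes that travel with them become scarce, however fairly the survivors are sampled.

Here the hurdles are germination and purification, and RutC30's rearrangements probably kill some spores, though that is unproven. I couldn't deduce which mating type suffers, but in this pair it is known to be MAT1-2, at about a quarter of viable progeny. One shelf would give me around 15 and leave the survey short.

So I won't assume 1:1, and I'll size the batch from this cross's whole-population frequency, 0.27. The reported MAT1-2 bias among good secretors is only an enrichment over that low baseline. Getting 20 takes about 74 isolates on average, 100 for 95% assurance, and 123 if the fraction is really 0.22. I'll book the second shelf and pick enough germlings to establish 125.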